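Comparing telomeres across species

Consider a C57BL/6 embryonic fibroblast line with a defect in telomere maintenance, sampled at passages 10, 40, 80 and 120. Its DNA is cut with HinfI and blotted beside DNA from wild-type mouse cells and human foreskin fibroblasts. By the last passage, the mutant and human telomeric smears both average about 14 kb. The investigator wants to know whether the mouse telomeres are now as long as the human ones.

They are probably much shorter. Mouse fragments contain around 10 kb of subtelomere, several times the human amount, and this must be subtracted before comparing.

Load the wild-type and passage digests equally on one gel. For each lane, measure mean fragment length M and total telomeric signal I, then fit M = S + kI. Since signal is proportional to repeat content, the intercept S estimates the subtelomeric length. Compare M − S with the human repeat length, corrected independently. When the remainder is comparable to the uncertainty in S, prefer nanopore sequencing.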